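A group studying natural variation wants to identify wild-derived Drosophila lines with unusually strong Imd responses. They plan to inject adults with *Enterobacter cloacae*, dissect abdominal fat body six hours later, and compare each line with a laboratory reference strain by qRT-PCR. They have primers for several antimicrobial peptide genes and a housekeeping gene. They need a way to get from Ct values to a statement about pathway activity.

Start with what the instrument measures. Product roughly doubles each cycle, so relative abundance is proportional to 2^(−ΔCt), where ΔCt = Ct(target) − Ct(housekeeping gene). Excess response is then 2^(−ΔΔCt), where ΔΔCt = ΔCt(infected line) − ΔCt(infected reference strain).

That ratio reports extra signaling only if extra signaling makes extra RNA. A transcript that has stopped responding gives a ratio near one, however overactive the pathway is. Six hours into a strong *Providencia rettgeri* infection, Diptericins can miss a lost inhibitor altogether, while *Attacin D* reveals it. Saturation is a plausible but unproven explanation.

Next, consider what drives the transcript. If Toll contributes alongside Imd, removing a repressor of Relish-only transcription, such as Pickle, may change nothing. Those contributions depend on the stimulus. *AttD* relies on Imd alone with *P. rettgeri*, but on both pathways with mixed heat-killed *Escherichia coli* and *Micrococcus luteus*.

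The preferred target therefore has room to rise and depends solely on Imd under the actual challenge. The procedure follows from those requirements.

1. Measure *AttD* and other candidates in fat body from infected *pirk* mutants, which lack a known inhibitor. Keep transcripts that exceed infected wild type. If none does, try other transcripts or a weaker dose.
2. Challenge *Relish* and *spätzle* mutants. Prefer transcripts that lose induction without Relish and retain it without Spätzle.
3. Measure the chosen transcript in every line, include unchallenged flies, and calculate the ratio above. Diptericin can confirm induction but need not agree.
4. Confirm any suspected causal allele over a deficiency or by rescue, since background variants can alter a single peptide gene's response.

Support for *AttD* covers only two regulators and a few challenges at six hours, and reports elsewhere are mixed. The first two steps test whether it suits this tissue and bacterium.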